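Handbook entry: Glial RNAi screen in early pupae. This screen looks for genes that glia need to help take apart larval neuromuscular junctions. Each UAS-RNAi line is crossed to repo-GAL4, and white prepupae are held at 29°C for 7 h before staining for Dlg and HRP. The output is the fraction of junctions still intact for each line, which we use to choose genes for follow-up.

1. Include repo-GAL4 crossed to the library's host strain in every batch, starting with the first. The driver alone can leave roughly half to two-thirds of junctions postsynaptically intact, making harmless hairpins look like hits. When vials are scarce, screen fewer genes.
2. Cross each hairpin to the background strain too. This checks the UAS stock, although a normal result says nothing about the driver.
3. Rear and warm all genotypes together, because baselines may shift with temperature.
4. Record Dlg and HRP separately, since the two sides of the synapse can have different backgrounds.
5. Rank lines by their arrested fraction minus the higher control fraction. Calculate intervals by resampling whole pupae, because junctions within an animal are related. Use your own baseline, as the rough range above rests on limited evidence.
6. Backcross or replace a driver that arrests many junctions. Extra dissections cannot create more room below 100%.
7. Retest hits with an independent, low-baseline glial driver and inspect developmental landmarks. These checks guard against stock effects and general delay.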